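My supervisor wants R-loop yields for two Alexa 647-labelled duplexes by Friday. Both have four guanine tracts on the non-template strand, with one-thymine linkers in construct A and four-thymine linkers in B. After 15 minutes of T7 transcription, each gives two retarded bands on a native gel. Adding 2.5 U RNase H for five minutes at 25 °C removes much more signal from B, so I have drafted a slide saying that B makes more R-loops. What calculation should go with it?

Hold that conclusion until you have measured the lanes without enzyme. Construct A may make just as many R-loops, or more, and simply lose fewer. Its one-thymine linkers favour a very stable G-quadruplex in the displaced strand, which can leave the faster R-loop partly intact under your conditions.

For each undigested lane, excite the dye directly, sum the two retarded bands, divide by all DNA signal in the lane and multiply by 100. Put that on the slide, with each band's contribution and the transcription time.

One more gel can support the assignments. Replace GTP with 1 mM ITP plus 4 mM GMP, expecting neither band, and separately with 7-deaza-GTP plus GMP, expecting only the faster. Include untranscribed DNA cooled from 95 °C at 1 °C per minute in 100 mM KCl and 40% PEG-200. Leave out, for now, anything that matches this quadruplex-only marker or persists with ITP.

Not every lab finds such protection. Before attributing A's surviving band to it, follow digestion over time at both 25 °C and 37 °C.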